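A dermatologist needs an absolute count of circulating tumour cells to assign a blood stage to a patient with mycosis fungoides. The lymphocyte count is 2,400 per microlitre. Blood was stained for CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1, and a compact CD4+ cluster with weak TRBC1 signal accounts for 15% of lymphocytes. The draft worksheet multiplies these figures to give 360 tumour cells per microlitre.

The multiplication holds only if the cluster is a clone, so consider how cells get there.

Each αβ T-cell uses either TRBC1 or TRBC2, and its descendants keep that choice. Ideally, TRBC1 staining would give just bright and negative cells. In practice, weak events can be TRBC1 tumour cells, TRBC2 tumour cells, or polyclonal cells showing a common staining artefact. The 15% is the sum of three unknowns, which one measurement cannot separate. It must be reported as indeterminate.

We therefore need an independent gate and a second measurement. Exclude γδ cells, gate by phenotype, such as CD4+ with CD7 or CD26 loss, and stain both isoforms together. Collect at least 200 gated events, confirm that background T-cells form two populations, and repeat cytoplasmically if surface staining is weak.

Let R be TRBC2-positive divided by TRBC1-positive events. Restriction means over 85% of one isoform, so R must exceed 85/15, about 5.7, or fall below 15/85, about 0.18. Verify these limits locally.

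Once restriction is shown, multiply that population's fraction of lymphocytes by 2,400. The answer could be well above or below 360, so staging must wait.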